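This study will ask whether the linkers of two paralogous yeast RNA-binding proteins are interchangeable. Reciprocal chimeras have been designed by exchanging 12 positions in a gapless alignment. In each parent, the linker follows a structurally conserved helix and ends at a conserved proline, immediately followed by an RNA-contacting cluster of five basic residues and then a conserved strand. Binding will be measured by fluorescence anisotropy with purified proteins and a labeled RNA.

We will retain the aligned boundaries. Redrawing them would be necessary if the basic clusters differed in length, since a gapless exchange could then transfer a cluster residue along with the linker. Here both clusters span five residues between the same landmarks, so each chimera keeps its recipient's cluster intact.

After sequence verification, we will titrate parents and chimeras in the same buffer and fit dissociation constants. Each chimera's constant will be reported relative to its recipient's, with confidence intervals from independent preparations. Reproducible shifts will be attributed to the exchanged linker, without additional junction constructs.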